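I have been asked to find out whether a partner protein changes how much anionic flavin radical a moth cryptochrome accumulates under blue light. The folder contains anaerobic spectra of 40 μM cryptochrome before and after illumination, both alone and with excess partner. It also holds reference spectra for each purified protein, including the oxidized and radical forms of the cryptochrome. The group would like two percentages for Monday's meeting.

Those references describe free cryptochrome. A bound partner could weaken the radical's absorbance while increasing its amount, so my fit might report inhibition where there is stimulation. The concentration error is ΔA/(Δε × path length). If Δε is around 6 mM⁻¹ cm⁻¹, losing 0.03 over 1 cm hides 5 μM. The evidence comes from a single electron transfer flavoprotein pair, so I must test whether it applies here.

I will preform the semiquinone anaerobically, add partner without further light or reductant, and compare the spectrum with the dilution-corrected sum of the components. A rapid drop without partner reduction would suggest a binding effect, provided electron paramagnetic resonance (EPR) shows that the radical survived.

For the percentages, I will freeze identically illuminated samples with and without partner, plus dark controls. I will record EPR under identical, nonsaturating conditions, convert double integrals to concentrations against a spin standard, account for the dark signal, and divide by cryptochrome concentration. If mixing leaves the spectra additive in every relevant redox state, I can use the ordinary fit too.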